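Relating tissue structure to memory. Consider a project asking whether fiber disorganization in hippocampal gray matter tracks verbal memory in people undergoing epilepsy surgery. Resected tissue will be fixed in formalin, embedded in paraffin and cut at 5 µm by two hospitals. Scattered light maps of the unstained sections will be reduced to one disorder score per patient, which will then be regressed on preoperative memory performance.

The regression is meaningful only if the score reflects fibers. In at least some human hippocampal sections of this thickness, gray matter orientations are present in paraffin but disappear into noise after xylene, although white matter is spared. Noise gives scattered angles and hence a high disorder score. If one hospital routinely dewaxes its slides, its patients could appear more severely affected for that reason alone.

Both hospitals should therefore supply sections still in wax. Image these at a reduced exposure, because they are far brighter than other preparations. Verify that gray matter shows paired peaks with locally consistent directions unrelated to scratches, and only then calculate the scores. The slides can go on to routine staining.

Where only diagnostic hematoxylin and eosin slides remain, usable maps are still possible, because the stain restores some gray matter orientations. Restoration may be incomplete, so those patients should be analyzed separately.

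For the main memory model, write "do not dewax" into both hospitals' protocols and use the scores obtained in paraffin.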